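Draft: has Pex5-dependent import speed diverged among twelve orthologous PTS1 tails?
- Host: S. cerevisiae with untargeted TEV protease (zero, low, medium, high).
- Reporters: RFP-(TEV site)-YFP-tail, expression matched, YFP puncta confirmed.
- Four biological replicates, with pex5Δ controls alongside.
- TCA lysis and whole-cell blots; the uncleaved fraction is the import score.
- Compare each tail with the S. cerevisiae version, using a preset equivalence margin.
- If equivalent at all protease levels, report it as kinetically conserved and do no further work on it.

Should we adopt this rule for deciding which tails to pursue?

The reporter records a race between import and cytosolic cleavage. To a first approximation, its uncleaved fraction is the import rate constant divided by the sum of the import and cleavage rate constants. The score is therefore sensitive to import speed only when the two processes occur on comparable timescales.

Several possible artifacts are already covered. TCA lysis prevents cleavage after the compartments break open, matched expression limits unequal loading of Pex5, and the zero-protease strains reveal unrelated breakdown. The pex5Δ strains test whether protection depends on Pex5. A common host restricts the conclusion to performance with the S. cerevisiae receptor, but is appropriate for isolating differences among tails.

What remains untested is the premise of that approximation, that import ends exposure to protease. Pex5 delivers folded cargo, and untagged partners can travel with it. TEV bound to a reporter could therefore enter and cleave there, making successful import look like failure. The pex5Δ strains cannot test this, because they import no reporter.

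Whether enough enters to matter is beyond argument alone. Limited experimental evidence suggests that whole-cell blots of this reporter can look alike at every protease level for tails whose import differs severalfold, although protease entry is only the suspected cause. Imaging would show whether that is happening here, since RFP severed before import stays cytosolic and RFP severed afterwards remains punctate.

The rule should not be adopted, and tails should be judged by RFP location instead. Image the existing strains by confocal microscopy, identify peroxisomes by YFP, and measure the background-corrected ratio of peroxisomal to cytosolic RFP. Use one shared protease level at which both signals are measurable, with the zero-protease strains as the punctate reference. Retire only those tails whose ratios match the S. cerevisiae tail within a preset margin.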